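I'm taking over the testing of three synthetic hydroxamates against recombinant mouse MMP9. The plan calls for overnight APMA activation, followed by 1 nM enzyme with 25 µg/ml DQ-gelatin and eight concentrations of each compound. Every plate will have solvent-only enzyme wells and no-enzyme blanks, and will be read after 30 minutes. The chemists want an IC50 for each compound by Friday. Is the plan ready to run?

Mouse MMP9 at 1 nM rings a bell, so let me place it. The trouble comes with human DQ-collagen IV, where that much mouse enzyme is expected to leave the signal unusable even though the human enzyme digests it. In that assay I would have no window in which to measure inhibition.

My substrate is DQ-gelatin, which mouse MMP9 cleaves. The enzyme dose, substrate concentration and reading time are all workable for it, and the controls I need for the calculation are already on the plate. There is nothing to change or add.

I'll set the reader to 485 nm excitation and 520 nm emission. For each compound well, I'll calculate percent inhibition as 100 × [1 − (compound well − blank) / (solvent-only well − blank)]. Then I'll plot those values against the logarithm of concentration and fit a curve for each hydroxamate in the usual way. I'll start the activation tonight, run the plates tomorrow and send the chemists the three IC50 values.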